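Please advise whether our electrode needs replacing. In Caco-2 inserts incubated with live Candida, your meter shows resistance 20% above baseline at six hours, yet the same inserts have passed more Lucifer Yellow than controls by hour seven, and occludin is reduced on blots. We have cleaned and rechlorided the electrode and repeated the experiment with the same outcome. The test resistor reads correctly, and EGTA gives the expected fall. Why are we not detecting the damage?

Your electrode does not need replacing on this evidence. The resistor checks the meter, and the EGTA response shows that the electrode detects a real loss of resistance.

Most likely, the yeast are masking the damage. Live yeast, including harmless species, tend to raise resistance across Caco-2 for roughly the first six hours, even while junctions are opening. They may add resistance of their own as they settle and multiply, though the cause is uncertain and there is no established correction. Your Lucifer Yellow and occludin results agree, so trust them.

Use flux as your main early measure, supported by ZO-1 staining and LDH release, since leakage points to junctions only if the cells are intact. Report resistance alongside it, noting that the early rise is nonspecific. The meter remains useful for checking monolayers before infection, testing sterile-filtered supernatants and following later falls.

Timing could also contribute, since the barrier may weaken further between your six-hour reading and the seven-hour sample, particularly if washing disturbs invaded cells. Cooling also raises resistance, so keep handling times equal and use a 37°C warming plate.

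If you wish to confirm this, read hourly from four to eight hours and again at 24, including immediately before and after a one-hour flux assay in fresh, warm buffer. Include uninfected monolayers, monolayers with a harmless yeast such as S. cerevisiae at the same dose, and cell-free inserts with Candida. A similar rise without leakage from the harmless yeast supports a nonspecific effect. A raised cell-free reading suggests that the yeast add resistance directly, but subtracting it will not reliably recover the monolayer's own value.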